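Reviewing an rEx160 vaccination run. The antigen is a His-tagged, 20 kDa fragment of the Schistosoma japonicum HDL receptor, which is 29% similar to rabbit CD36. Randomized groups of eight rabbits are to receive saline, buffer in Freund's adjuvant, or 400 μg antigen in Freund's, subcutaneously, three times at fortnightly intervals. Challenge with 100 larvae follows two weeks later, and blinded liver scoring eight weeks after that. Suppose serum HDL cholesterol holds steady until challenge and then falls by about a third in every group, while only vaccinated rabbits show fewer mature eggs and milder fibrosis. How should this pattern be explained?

Let's line up what each group receives. Everyone gets injections, handling and larvae. Two groups get Freund's, which can cause inflammation, shift lipids and alter granuloma responses, but adjuvant with buffer gives no protection, so those ingredients alone can't explain it. HDL falls only after challenge, even with saline, which points us to infection.

Could the antibodies also bind rabbit CD36 or its relative SR-BI, the main liver HDL receptor? At 29% similarity, a shared epitope is possible but extensive cross-reaction is unlikely. If blockade were strong enough to change liver pathology through cholesterol handling, we'd expect HDL to shift, probably upwards, in vaccinated rabbits. We see no movement through six weeks of immunization and the same fall afterwards, so we can set that aside.

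What else comes with the antigen? We have the His tag and perhaps traces of bacterial material, which the buffer group lacks. Antibodies to the tag have no obvious parasite target, and trace contaminants would have to outdo Freund's and still matter when egg laying begins, roughly six weeks after the last dose. That is implausible.

So we have two separate effects. Infection lowers HDL, while antigen-specific immunity reduces mature eggs and hence the secretions that drive granulomas and fibrosis. The likeliest mechanism is that antibodies hinder the parasite's uptake of HDL cholesterol needed for egg maturation, which requires no difference in serum HDL. Worm counts, total eggs and the mature fraction will tell us how much reflects arrested maturation and how much reflects fewer eggs laid.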